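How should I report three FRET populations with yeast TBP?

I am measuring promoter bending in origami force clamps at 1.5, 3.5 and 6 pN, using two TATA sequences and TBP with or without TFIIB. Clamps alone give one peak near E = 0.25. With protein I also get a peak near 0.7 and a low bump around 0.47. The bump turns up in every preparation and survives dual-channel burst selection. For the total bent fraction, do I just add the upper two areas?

Do not add them until you have measured those promoters with protein but without origami. A middle population can arise only when protein and carrier are together. It can be reproducible, pass burst filters and vanish in clamp-only samples, all without being a bending state.

Run each labelled promoter as a linear duplex, alone and with each protein combination, under identical buffer, concentration and selection settings. Use these histograms to assign the unbent and bent positions for every combination. Also run origami with a severed spring, with and without protein, to see what the carrier does at zero force.

Now follow the bump through the series. Does it appear on linear DNA, or change systematically with tension or TFIIB? Then keep its area free and consider a real intermediate, altered dye behaviour or fast exchange. Exchange only works as an explanation if dwell times are comparable to or shorter than a burst.

If linear DNA lacks it and all protein-containing origami samples have it, including the severed one, model it as background:

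1. Normalise the histograms and fit protein-free ones with a single Gaussian.
2. Estimate the bump's area where the two main peaks are best resolved.
3. Fit all protein data with three Gaussians, holding the middle area at that value. A floating area can take up real signal, whereas omitting the component can bias its neighbours.
4. Calculate f = A_bent/(A_bent + A_unbent).
5. Confirm that residuals are acceptable throughout and that other plausible fixed areas give the same conclusions.

Your proposed sum would give f + m(1 − f), where m is the background share. With m = 0.10, a true 10% would read as 19%, while 80% would read as 82%. That weakens the apparent effect of force.

Publish the controls and the fixed component, but do not quote it as a state occupancy. Its origin is unknown, and excluding it is an inference from those controls.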